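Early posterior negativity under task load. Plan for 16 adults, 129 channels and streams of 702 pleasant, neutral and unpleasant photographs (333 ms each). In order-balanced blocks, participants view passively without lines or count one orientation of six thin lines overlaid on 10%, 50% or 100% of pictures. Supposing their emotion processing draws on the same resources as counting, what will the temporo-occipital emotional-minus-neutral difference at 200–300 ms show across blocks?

The useful starting point is how quickly the task arrives. Your 702 pictures take about 234 seconds, and lines appear on roughly 70, 351 or 702 of them. That means one orientation judgement every 3.3 seconds, every 0.67 seconds or every 0.33 seconds on average. Since a judgement takes a few hundred milliseconds, the 10% block leaves considerable slack, the 50% block occupies much of the time, and the 100% block is essentially continuous. Orientation selection also operates at around 150–300 ms, so it overlaps your measurement window.

I did consider whether the lines might weaken the response simply by hiding the photographs. Six thin lines should cover roughly a few percent of the image, leaving the figures and scene layout recognisable. To mimic a substantial load effect, they would have to obscure much of that content, which is unlikely. Their own evoked response is also common to emotional and neutral pictures and largely subtracts out, provided lines and targets are evenly distributed across categories. The line-free pictures in the 50% block give you a check on unobscured images at no extra cost.

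The other limit is that demand could saturate. Participants cannot predict which pictures will carry lines, so they may already be monitoring almost continuously at 50%. That could compress the last step, but it would not reverse the trend.

Given shared resources, you should see the largest emotional-minus-neutral negativity during passive viewing, roughly one to a few microvolts over temporo-occipital sites, for both pleasant and unpleasant pictures. It should be largely preserved or modestly reduced at 10%, clearly reduced at 50%, and smallest, possibly near zero, at 100%, with the last two blocks perhaps close together. That emotion-by-load interaction can reasonably be read as competition for attention.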